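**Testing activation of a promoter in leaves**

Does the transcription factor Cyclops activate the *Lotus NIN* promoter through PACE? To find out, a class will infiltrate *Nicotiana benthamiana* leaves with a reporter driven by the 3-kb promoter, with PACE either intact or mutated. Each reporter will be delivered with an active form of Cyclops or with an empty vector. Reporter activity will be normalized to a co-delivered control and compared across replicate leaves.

Enhancer length becomes a concern when a trimmed distant enhancer is used to rescue a mutant, because a motif can then look essential for a process that a longer fragment supports without it. This assay contains no distant enhancer and measures no rescue or nodulation, so the usual comparison is right. For each reporter, divide normalized activity with Cyclops by activity with the empty vector. If the intact promoter is induced and the mutated one loses that induction, conclude that Cyclops activates this promoter through PACE in leaves.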